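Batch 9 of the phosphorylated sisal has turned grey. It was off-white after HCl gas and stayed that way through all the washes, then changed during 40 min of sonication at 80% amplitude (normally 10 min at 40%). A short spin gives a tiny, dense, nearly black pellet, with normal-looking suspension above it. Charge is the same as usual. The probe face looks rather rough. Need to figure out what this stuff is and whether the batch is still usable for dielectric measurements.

The dark material is most likely titanium alloy eroded from the probe. The long, hard sonication, rough face and dense pellet all fit, and the unchanged charge suggests that the phosphate groups survived. I shouldn't use the batch for dielectric measurements as it stands, because metal particles can alter permittivity and loss and lower breakdown strength.

The quickest confirmation is SEM-EDS or XRF on the rinsed pellet, looking for titanium, probably with aluminium and vanadium. If there is no metal, I'll reconsider heat damage.

To rescue it, I'll dilute to about 0.5 to 1%, spin at around 3,000 g for 10 minutes and decant, repeating until no dark pellet forms. Fines can survive that, so I'll compare titanium against a good batch by ICP after digestion, and remeasure solids. The extra sonication may also have shortened the particles, which AFM would show.

If titanium and size match, I'll cast films alongside a good batch and compare them at identical humidity, since water could swamp any difference. Otherwise, or for breakdown tests, I'll remake it and keep batch 9 for casting practice.

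The tip needs replacing or refacing before anyone uses it again, as pitting accelerates erosion. Then I'll return to 10 minutes at 40%, pulsed and on ice.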